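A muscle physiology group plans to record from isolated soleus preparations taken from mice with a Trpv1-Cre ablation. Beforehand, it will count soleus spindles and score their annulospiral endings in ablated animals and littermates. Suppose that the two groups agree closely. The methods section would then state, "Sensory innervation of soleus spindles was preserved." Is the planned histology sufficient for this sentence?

It is sufficient. Wider sampling becomes necessary when a Trpv1-Cre study claims to spare proprioceptors as a whole, because the driver recombines in some that supply back muscles and contact the median motor column. Limb tissue cannot vouch for those neurons. Here the sentence concerns only soleus spindles, and those are the structures being compared directly with littermates. Whatever happens to back afferents, the statement stands on its own evidence, and no thoracic counts or back dissections are required. The group should score the soleus endings blind and, given close agreement, use the sentence as written.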